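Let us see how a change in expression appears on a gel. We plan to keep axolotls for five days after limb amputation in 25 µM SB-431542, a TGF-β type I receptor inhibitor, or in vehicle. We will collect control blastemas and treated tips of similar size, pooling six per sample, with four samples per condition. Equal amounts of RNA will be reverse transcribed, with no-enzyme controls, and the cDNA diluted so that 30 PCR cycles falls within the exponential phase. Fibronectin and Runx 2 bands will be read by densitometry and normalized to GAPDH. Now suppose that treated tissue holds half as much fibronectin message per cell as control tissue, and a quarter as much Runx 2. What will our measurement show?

We can follow the message from the cell to the band. We start with 0.5 times the fibronectin and 0.25 times the Runx 2 per cell. Extraction loses some RNA, but we have no reason to expect it to lose these transcripts selectively in treated tips. Loading equal RNA then removes differences in tissue yield, and dividing by GAPDH leaves us measuring target message per GAPDH message.

That denominator is where we could be misled. If the inhibitor halved GAPDH per cell, whether specifically or by depressing transcripts generally, fibronectin would look unchanged and Runx 2 only halved. But SB-431542 blocks a particular receptor pathway and is not a general transcription inhibitor. Treated tips may differ somewhat in metabolism and cell mix, yet both samples are living stump tissue at day five, so a twofold shift is unlikely. An illustrative 20% fall in GAPDH would give us about 0.63 and 0.31, leaving the same conclusion. Similar raw GAPDH bands from equal RNA would be reassuring.

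Next, reverse transcription copies only a fraction of each message, but that fraction should be the same in both groups and cancels. The no-enzyme controls reveal any contribution from genomic DNA. In PCR, a plateau would squeeze the differences together, but we have diluted the cDNA to keep cycle 30 exponential. With that holding for each primer pair, including GAPDH, half the template gives half the product. Stain binding depends on product length, which also cancels when we compare the same amplicon in an unsaturated image.

So our measurement should show roughly the true changes. GAPDH bands will look similar, normalized fibronectin will be about 0.5 of control, and normalized Runx 2 will be about 0.25, corresponding to lags of roughly one and two PCR cycles.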